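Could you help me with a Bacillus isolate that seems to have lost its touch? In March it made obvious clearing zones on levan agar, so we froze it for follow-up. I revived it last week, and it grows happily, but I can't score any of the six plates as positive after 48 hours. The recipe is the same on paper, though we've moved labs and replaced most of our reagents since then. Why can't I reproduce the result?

I'd suspect the new levan first. Its cloudiness depends on source and molecular weight, so your isolate may be digesting it without leaving visible zones. If uninoculated agar looks clearer than in March, that's probably it. Look for cloudier halos too, which can mean partial digestion, and check any for oligosaccharides by TLC of a melted plug against distant agar. Subculture, then flood an existing plate with 95% ethanol for up to an hour to precipitate intact levan and reveal halos. If the background stays clear, you need higher molecular weight levan.

Next comes repression by sugars in a replacement ingredient, so try mineral agar with levan and 0.05% yeast extract for four days, checking the incubator temperature. Less likely is a mixed stock, so test several colonies and confirm their identity.

Include a known degrader and any surviving March levan. If plates remain ambiguous, assay a levan-grown culture for reducing sugar release against a boiled control.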